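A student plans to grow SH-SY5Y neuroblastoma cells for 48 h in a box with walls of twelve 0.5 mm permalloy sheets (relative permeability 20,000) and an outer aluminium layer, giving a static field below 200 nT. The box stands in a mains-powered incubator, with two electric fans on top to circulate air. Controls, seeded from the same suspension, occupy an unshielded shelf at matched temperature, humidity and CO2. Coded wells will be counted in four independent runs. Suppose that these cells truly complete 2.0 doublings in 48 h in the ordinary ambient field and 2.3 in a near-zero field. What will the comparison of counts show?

Besides removing the static field, the apparatus introduces metal walls and running motors. The metals never touch the medium, and the cells, plastic and handling are common to both groups. Any warming or restricted gas exchange from the enclosure is covered by the matched temperature, humidity and CO2.

The fans and incubator also generate alternating magnetic fields, which could conceivably stimulate the shielded cells. However, permalloy shields mains-frequency fields as well as static ones, and eddy currents in it and the aluminium add attenuation. Reducing a roughly 50 µT geomagnetic field to below 200 nT implies a shielding factor of at least about 250. External alternating fields of roughly 1 to 10 µT should therefore fall to tens of nanotesla or less, with some extra leakage near openings. The shielded cells should receive less alternating field than the controls, whose exposure is part of an ordinary incubator environment.

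The fans could also transmit vibration, which matters because SH-SY5Y cells attach rather loosely. Yet 6 mm of permalloy weighs roughly 50 kg per square metre, and small fans are unlikely to shake such a box enough to detach cells or offset a growth difference of a fifth.

The counts should therefore show the true effect. Controls will increase 4.0-fold and shielded cultures about 4.9-fold, giving a ratio of 2 to the power 0.3, or about 1.23. The shielded wells should contain about 23% more cells at 48 h.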